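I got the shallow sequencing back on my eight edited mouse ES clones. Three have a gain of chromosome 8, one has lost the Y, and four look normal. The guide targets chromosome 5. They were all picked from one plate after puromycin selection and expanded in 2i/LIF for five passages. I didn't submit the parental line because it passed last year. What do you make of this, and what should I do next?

I suspect the parental line is already mosaic for trisomy 8. It is a common culture adaptation that gives a growth advantage, and three affected clones from one plate suggest a shared origin. Last year's pass doesn't exclude that. Independent gains during selection and expansion are less likely, and a chromosome 5 guide is an unlikely cause. The Y loss is probably a separate, common event.

1. Sequence the parent, ideally from the passage you edited, plus your earliest bank. Shallow sequencing can miss a small subpopulation, so use chromosome 8 FISH or count 30 to 50 spreads if it looks normal.
2. Set aside the four abnormal clones. Trisomy 8 impairs germline transmission, and Y loss undermines transmission through males.
3. Freeze the four normal clones now, and take two or three forward.
4. Verify their edits with long-range PCR and a copy number assay, and inspect chromosome 5 distal to the cut, since ordinary genotyping can miss large deletions.
5. Keep passages low and recheck 8, 11 and Y before injection or key experiments.

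If the parent carries the gain, return to a clean early vial or subclone it, including for your unedited controls. If it is clean, shorten expansion next time. You only need to repeat the editing if none of the normal clones validates.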